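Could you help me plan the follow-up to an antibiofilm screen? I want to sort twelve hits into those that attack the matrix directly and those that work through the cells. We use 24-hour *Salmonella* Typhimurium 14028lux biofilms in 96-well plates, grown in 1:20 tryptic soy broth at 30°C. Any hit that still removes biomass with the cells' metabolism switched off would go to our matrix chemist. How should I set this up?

Your sorting depends on the cells really being off. A preservative dose of sodium azide, 0.02–0.2%, won't silence these biofilms, so cell-acting hits could land in the matrix pile. Expect to need about 6% (w/v) for 2 hours, which leaves biomass intact.

1. Test 0.5–10% azide beside plain medium, reading luminescence every 15 minutes. Pretreat with the lowest, shortest exposure that fully suppresses it. Keep this highly toxic solution away from acids and drains.
2. Add each hit or vehicle, with azide retained in some wells and removed from others. Include 80 µM JG-1 or M4, which 6% azide blocks reversibly. Any lower dose must reproduce that block.
3. Stain with crystal violet at 2 and 4 hours, normalizing to matched vehicle, and check viable counts.
4. Repeat both readouts with equimolar sodium chloride, 5.4% for 6% azide. The block probably reflects arrested respiration, but 0.92 M salt could contribute.

If salt mimics azide, find a low-salt arrest before sorting. Otherwise, classify reversibly blocked hits as probably cell-acting, and send your chemist those that work despite azide.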